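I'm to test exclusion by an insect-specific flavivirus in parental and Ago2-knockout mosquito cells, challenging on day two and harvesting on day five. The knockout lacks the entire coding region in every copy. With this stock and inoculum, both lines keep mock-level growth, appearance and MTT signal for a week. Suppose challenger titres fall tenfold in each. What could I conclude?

Residual Ago2 activity is the obvious objection, but a complete deletion leaves none. What gives me more pause is five days of treatment in cells missing a defence, since accumulated injury can masquerade as specific suppression. Barium chloride does something similar in muscle, killing and delaying the stem cells it is meant to activate.

Cells without RNA interference can likewise be damaged by a benign virus, probably lowering challenger titres enough to disguise lost exclusion. But that requires ailing cells, and mine stay healthy under this exact infection beyond harvest day.

I'll run the ordinary comparison, with matched densities and challenge-only wells. A reproducible tenfold drop in both lines would mean that Ago2 isn't required for exclusion under these conditions.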